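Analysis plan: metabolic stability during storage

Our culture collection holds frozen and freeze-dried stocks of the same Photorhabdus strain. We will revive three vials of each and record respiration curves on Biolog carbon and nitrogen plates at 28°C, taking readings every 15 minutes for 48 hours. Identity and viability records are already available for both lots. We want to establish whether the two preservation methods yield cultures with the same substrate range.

Two profiles can agree simply because the assay suppresses both. The standard fluid, IF-0a, is reported to impair growth and respiration in this genus, and tested strains were unable to use inorganic nitrogen. The analysis will therefore use plates inoculated in ammonium-free M9 salts containing 1× Dye Mix A.

Carbon plates will receive 0.05% w/v Casamino Acids, while nitrogen plates will receive 20 mM D-mannose. Suspensions will be set to 85% transmittance, diluted a hundredfold in the matching mix and dispensed at 100 µL per well.

Because the inhibition rests on limited evidence and its size is unknown, a preliminary check will compare M9 with IF-0a. Both will contain mannose, Casamino Acids and equal amounts of cells and dye.

A run will be accepted if mannose on carbon plates and glutamate on nitrogen plates clearly exceed their negative controls. A blank ammonium well will not disqualify it. Substrates will count as positive when all replicate curves exceed their plate's negative control. We will report calls that differ between stocks as differences in respiration.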